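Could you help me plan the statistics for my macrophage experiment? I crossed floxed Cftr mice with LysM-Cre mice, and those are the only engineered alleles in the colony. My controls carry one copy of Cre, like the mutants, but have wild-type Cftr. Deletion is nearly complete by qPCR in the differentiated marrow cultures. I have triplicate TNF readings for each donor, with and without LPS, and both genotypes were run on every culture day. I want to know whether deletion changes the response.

You can use the standard genotype comparison. The first thing I look for in a CFTR macrophage experiment is whether the donors were gut-corrected with FABP-hCFTR. Macrophages from those animals express human CFTR, so they can pass a mouse knockout test without being deficient. Your colony contains only the floxed allele and Cre, which leaves no source of human CFTR. You have also measured deletion in the cells you stimulated, so you need neither new donors nor a human assay.

Start by averaging the triplicates, since the mouse is your independent unit. If unstimulated TNF is measurable, fit log TNF against genotype, LPS, their interaction, and culture day, with a random intercept for mouse. The interaction tells you whether deletion changes the fold response. If baseline values fall below detection, compare the stimulated values alone, again adjusting for day.

Plot every donor, and report the effect with its confidence interval and your deletion efficiency. You can interpret it as the effect of losing most macrophage CFTR under these conditions.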